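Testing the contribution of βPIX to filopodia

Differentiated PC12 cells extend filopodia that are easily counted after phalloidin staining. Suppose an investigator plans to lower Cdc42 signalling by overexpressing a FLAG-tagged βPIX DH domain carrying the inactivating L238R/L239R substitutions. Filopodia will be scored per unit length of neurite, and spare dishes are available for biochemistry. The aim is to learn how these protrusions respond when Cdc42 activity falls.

Loss of catalysis does not guarantee inhibition. In PC12 cells this fragment raises active Cdc42, most likely because it still binds myosin II and so frees endogenous exchange factors from inhibition. A change in filopodia could therefore be blamed on falling activity when activity has risen. Outcomes differ between laboratories, so establish the direction in the cultures being scored.

1. Transfect parallel dishes with the mutant or the FLAG tag alone, and harvest after the same interval.
2. Pull down Cdc42-GTP and divide its signal by total Cdc42. This is the deciding measurement: a reproducible rise or fall from the tag value shows that the fragment is not inert.
3. Assess association with myosin. One option is to precipitate endogenous βPIX using an antibody directed outside the DH domain, then blot for βPIX and myosin IIB. A lower myosin-to-βPIX ratio than in tag controls demonstrates reduced association, without proving competition or activation.

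Score filopodia against the tag controls, and describe the fragment as a Cdc42 inhibitor only if it lowers the measured activity.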